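Receptor modelling is meant to supply a protein pocket against which drugs can be screened by computer. Modellers often keep only models that hold a reference molecule as it sits in the crystal structure. This can discard the best one, possibly because an unusual pocket suits other drugs better.

Fisheries analysts divide vessel tracks into trips by requiring a position report inside a port. Transmitters sometimes fall silent near shore, so real visits vanish and separate trips merge. Both methods demand evidence that some real cases never supply.

**Exercise.**

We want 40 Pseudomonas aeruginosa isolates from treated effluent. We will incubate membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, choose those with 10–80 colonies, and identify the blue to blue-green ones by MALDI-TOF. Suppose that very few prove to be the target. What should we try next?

**Solution.** Candidates are being dismissed on appearance before identification, so any real ones that look different are lost together. Blue colour corresponds to the crystal pose or the port report, and the unpicked colonies to the discarded models or missed visits. The effluent will seem poorer in P. aeruginosa than it is.

Which colonies to recover is a matter of experience with this agar. Most true effluent colonies are brown-tinged, while purely blue or green ones are mostly other organisms. Pick about 60 colonies, accepting blue, green, brown and mixed shades. Restreak them directly on the same agar, up to eight per plate, and incubate as before. Roughly a quarter should fail, while almost all true P. aeruginosa regrow. Send those that regrow in an accepted colour for MALDI-TOF, expecting about 40 confirmations.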